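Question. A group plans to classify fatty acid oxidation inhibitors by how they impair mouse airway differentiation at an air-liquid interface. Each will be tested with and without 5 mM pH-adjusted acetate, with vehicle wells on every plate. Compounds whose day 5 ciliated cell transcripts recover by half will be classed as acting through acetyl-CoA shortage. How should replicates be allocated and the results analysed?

Model answer. Plate effects are manageable because every plate carries its own reference. The threshold, however, assumes that full recovery is attainable. Any corrective treatment that independently lowers a response caps the recovery, and replication cannot lift that cap. Here acetate could push every compound into the "no shortage" class.

Acetate or citrate at this dose can itself prevent airway differentiation, conceivably by restraining oxidation. Since this may not hold everywhere, spend the first three independent cultures on vehicle (V), inhibitor (I), supplement (S) and both (B), matching sodium and pH. Using mean log expression, calculate the ceiling, (S − I)/(V − I), before the fraction rescued, (B − I)/(V − I). A ceiling near zero makes the test uninformative, so titrate acetate down before screening or measuring metabolites.

Reserve other inserts for blocking cytosolic acetyl-CoA production at SLC25A1 or ATP citrate lyase. Ciliation falls in some laboratories' hands but not others', so accept a null only after confirming depletion and trying knockdown or BMS-303141.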